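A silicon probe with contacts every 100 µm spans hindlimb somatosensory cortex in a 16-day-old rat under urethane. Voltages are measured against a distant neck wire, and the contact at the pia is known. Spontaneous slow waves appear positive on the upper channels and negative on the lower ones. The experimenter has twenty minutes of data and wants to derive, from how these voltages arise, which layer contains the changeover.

Measure this pup's reversal depth and calibrate its layer against the marked track. Synaptic current entering cells makes nearby tissue negative, while return current makes tissue elsewhere positive. The reversal lies where these contributions cancel, so it follows the dominant currents.

At P14–16, a layer VI sink dominates, giving deep negativity and gradual cancellation around 750–900 µm, in layers IV–V. Later, middle-layer sinks lift the reversal to about 400 µm, with little change in layer thickness. Copying or scaling adult landmarks therefore fails. Find the minimum of mean squared 0.5–3 Hz voltage, with opposite signs on either side.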